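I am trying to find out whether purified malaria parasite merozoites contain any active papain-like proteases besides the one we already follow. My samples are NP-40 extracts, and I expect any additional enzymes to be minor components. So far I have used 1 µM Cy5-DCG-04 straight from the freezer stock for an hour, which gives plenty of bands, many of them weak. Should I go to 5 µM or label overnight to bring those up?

Either change could simply strengthen the background. Your stock is the ethyl ester of the probe, which can label so many other proteins in extracts that scarce proteases become a minority of the bands. Saponify it first, because the resulting acid can be more selective.

1. Freshly prepare 100 µM probe in 10 mM NaOH with 10% DMSO. Allow one hour at room temperature, protected from light, and no longer, to spare the dye and epoxide.
2. Bring the extract to pH 5.5 with 50 mM sodium acetate and include 2 mM DTT. Block a duplicate with 10 µM E-64 for half an hour.
3. Dilute the probe a hundredfold into both and incubate for an hour in the dark.
4. Heat with reducing SDS buffer, separate and scan.

An additional protease must show up as a band that E-64 blocks. The case for the acid is only qualitative, so run a matching pair with your old probe alongside. If blocked bands remain weak with the acid, use a time course to find where they stand out best from the background.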